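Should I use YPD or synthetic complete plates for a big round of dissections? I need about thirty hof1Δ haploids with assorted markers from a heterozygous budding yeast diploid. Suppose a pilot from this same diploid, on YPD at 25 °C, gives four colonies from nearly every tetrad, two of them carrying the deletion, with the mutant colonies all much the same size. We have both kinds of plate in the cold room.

Best answer: Use YPD. The medium becomes a concern when mutant spores go missing or barely grow. In the W303 background, hof1Δ spores can all die on YPD at 25 °C although most grow on synthetic glucose medium, so an untried cross in another background deserves a first dissection on both. Your pilot would already settle the question, though. Two evenly growing mutants per tetrad is the full expected share, which leaves no lost spores for another medium to recover. Dissect the rest on YPD at 25 °C, just as in the pilot.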